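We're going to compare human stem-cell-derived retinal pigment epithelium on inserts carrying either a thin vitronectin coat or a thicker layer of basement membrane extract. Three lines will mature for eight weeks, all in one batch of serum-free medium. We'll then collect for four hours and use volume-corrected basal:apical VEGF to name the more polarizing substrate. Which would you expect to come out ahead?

People often worry about serum differences in these comparisons, but your single serum-free batch removes that concern.

Mine is that the substrates are also barriers through which half of your measurement must pass. Where groups differ in what separates the cells from the sampled fluid, equal secretion needn't produce equal readings, particularly early on.

In porcine cultures, four-hour VEGF ratios can be flat or reversed on coatings despite correct polarity. Trapping beneath the cells is a proposed reason, as is slow apical clearance. For your cells and matrices I have only a suspicion: vitronectin may win because the thicker layer lets less VEGF through in time. You might then abandon a substrate on which the cells are just as well organized.

To find out, measure membrane polarity on the same inserts and rank by that, treating VEGF as support. Stain BEST1 in 10 µm frozen cross-sections, or use confocal side views once you've verified that they resolve both surfaces through the pigment. Divide basolateral intensity per signal area by the apical value, and average across lines. If the VEGF ratio is misleading you, cultures that score poorly on it should still have indices above one. A 24-hour collection is worth adding, but it is no guaranteed cure, so follow the localization where the two disagree.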